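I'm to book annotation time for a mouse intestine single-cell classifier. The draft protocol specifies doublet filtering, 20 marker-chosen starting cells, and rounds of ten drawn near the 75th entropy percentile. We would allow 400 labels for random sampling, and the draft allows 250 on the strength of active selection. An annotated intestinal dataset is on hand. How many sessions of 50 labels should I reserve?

Five would be the arithmetic, but that assumes a toned-down strategy keeps part of the full strategy's benefit. When the value lies mostly at one extreme, stopping short may capture little of it, and staying at one level also forfeits the coverage of a random sample.

Here the extreme probably holds tuft cells, other rarities and tricky boundaries. Whatever the true cause, this band underperforms random picks on filtered data at equal budgets. I'd be cutting the labels while making each less useful.

The rule has to change before the calendar is fixed, since the 75th percentile isn't a safe halfway choice. I'll leave doublets to the filter and individual inspection, and label the ten highest-entropy cells each round. I'll reserve eight sessions provisionally, then simulate about ten splits of the annotated data to find how many labels match the balanced accuracy of 400 random ones.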